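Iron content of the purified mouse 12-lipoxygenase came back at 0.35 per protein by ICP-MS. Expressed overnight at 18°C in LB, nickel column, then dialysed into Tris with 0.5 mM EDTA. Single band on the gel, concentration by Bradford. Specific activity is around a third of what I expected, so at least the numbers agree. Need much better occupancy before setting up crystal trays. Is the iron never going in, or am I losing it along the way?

More likely it's never going in. Overexpression in unsupplemented LB can outrun the iron supply, and properly folded lipoxygenases generally hold their iron tightly. Loss to EDTA comes second, though it is plausible over a long dialysis. Bradford error could also lower both occupancy and specific activity by the same factor, so their agreement doesn't exclude it. Check the concentration first by A280 with the calculated extinction coefficient.

Then grow cultures with and without 100 µM fresh ferrous ammonium sulfate added at induction, using about 0.1 mM IPTG, if that's your inducer, to slow synthesis. Split each nickel eluate, desalting half immediately into chelator-free buffer and dialysing half as before. Improvement with supplementation means poor loading, while a drop after dialysis means loss. Activity gives you a quick reading, and ICP-MS with matched buffer blanks confirms it.

For the crystallisation batch, work cold and go straight from nickel to gel filtration in Chelex-treated Tris with 150 mM NaCl and 10% glycerol. Aim for at least 0.8 iron per protein with a matching rise in activity, since the His tag can bind stray metal.

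If occupancy stays low, try richer medium or insect cells. Anaerobic reconstitution with a few equivalents of ferrous iron is worth trying on a spare aliquot, but I wouldn't count on it rescuing this batch.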